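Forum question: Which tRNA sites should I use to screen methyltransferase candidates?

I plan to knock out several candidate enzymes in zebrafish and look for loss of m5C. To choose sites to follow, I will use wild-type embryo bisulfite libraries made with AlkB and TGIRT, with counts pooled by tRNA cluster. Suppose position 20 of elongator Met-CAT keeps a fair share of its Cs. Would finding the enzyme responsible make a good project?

Best answer: You could end up hunting an enzyme for a methyl group that isn't there. That cluster contains transcripts with C20 and others with U20, and the suspected source of its signal is a modified U that reads as C. Look up what every expressed member encodes at each site on your shortlist. If both bases occur, don't call m5C or scale up by the C-encoding share until you have traced the Cs to particular members, because scaling enlarges any artefact. Leave Met-CAT 20 off the knockout screen for now, and start with sites where all expressed members encode C.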